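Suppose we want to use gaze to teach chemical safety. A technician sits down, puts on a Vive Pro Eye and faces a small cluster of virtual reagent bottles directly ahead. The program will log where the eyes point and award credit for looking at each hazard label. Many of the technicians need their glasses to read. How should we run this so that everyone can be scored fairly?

You might send anyone who fails calibration off to take a paper test, blaming their lens coatings. Look inside the headset first. People who use it find, informally, that frames tend to turn the bottom rubber flaps up over the tracker's illuminators, sometimes leaving the picture untouched. They also see fog, which eases with warmth. So warm the headset until the lenses stay clear, fold the flaps down, and calibrate with the glasses on. If it fails, check both, refit and repeat. That generally works, though the reseating itself could be the reason.

Now, does passing make the score fair? Glasses wearers still have less accurate, less precise gaze data, so a technician could read a label and get no credit. In every session, show head-fixed targets across the labels' positions and depths, and calculate the mean and standard deviation of the angular error. Pilot your label sizes with glasses wearers too. Award scores when the error is small enough to tell the labels apart, and otherwise refit and measure again.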